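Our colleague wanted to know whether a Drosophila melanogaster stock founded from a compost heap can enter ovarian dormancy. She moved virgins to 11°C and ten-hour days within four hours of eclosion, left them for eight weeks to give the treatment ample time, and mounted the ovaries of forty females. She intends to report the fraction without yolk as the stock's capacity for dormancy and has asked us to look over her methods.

She should repeat the experiment with dissections at weeks 0, 1, 2, 3, 4, 6 and 9 to locate this stock's deepest arrest. Each date needs four independent vials of ten, scored for any chamber at stage 8 or beyond. Expect yolk in roughly half the females by weeks 1–2, few near week 3, and half again by weeks 6–9 despite continued cold. Her eight-week sample probably missed the window and could badly understate dormancy. Three weeks is the best single guess, but that timing has limited support and needs confirming in her stock.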